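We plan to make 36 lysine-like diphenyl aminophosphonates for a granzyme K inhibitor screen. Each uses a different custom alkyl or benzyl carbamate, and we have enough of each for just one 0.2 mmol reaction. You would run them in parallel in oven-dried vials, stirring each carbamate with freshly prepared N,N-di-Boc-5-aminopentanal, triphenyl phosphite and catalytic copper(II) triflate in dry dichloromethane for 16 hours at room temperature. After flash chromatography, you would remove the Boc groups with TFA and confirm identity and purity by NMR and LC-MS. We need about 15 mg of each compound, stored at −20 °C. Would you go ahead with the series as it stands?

The chemistry is a reasonable route to these compounds, and the scale is adequate. For a TFA salt of roughly 600 g/mol, 0.2 mmol corresponds to about 120 mg, so you need only around 13% overall yield. Diphenyl phosphonates generally tolerate silica and TFA, and the dry salts should keep at −20 °C. Simple primary alkyl and benzyl carbamates also survive brief TFA treatment, although tertiary alkyl or electron-rich benzyl groups, such as p-methoxybenzyl, may not.

The larger concern is the aldehyde shared by every vial. Double protection keeps its nitrogen from attacking the carbonyl, but N,N-di-Boc amines lose one Boc group quite readily with Lewis acids, and copper triflate can also generate traces of triflic acid as the condensation releases water. Losing a Boc after the aminophosphonate has formed would be harmless. Losing it earlier would allow rapid closure to a six-membered hemiaminal, leading to the enecarbamate or to a piperidine phosphonate that contains none of your carbamate. Fresh aldehyde and dry vials do not exclude this, and I cannot predict which pathway wins under your conditions.

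NMR and LC-MS would distinguish those products from the target, although a phosphonate signal in the phosphorus spectrum alone would not. However, they would reveal the problem only after all 36 irreplaceable carbamates had been committed, and recovering them from the mixtures would be uncertain.

I would therefore hold the series until you have taken commercial benzyl carbamate through the exact 0.2 mmol procedure, including deprotection, and confirmed the open-chain product in comfortably more than 13% yield. If cyclization dominates, switch to the phthalimide-protected aldehyde and establish its deprotection on the same model. Also check the list for acid-labile carbamates, which would need a different side-chain protecting group. A failure common to the whole series is plausible enough to justify a few days' delay.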